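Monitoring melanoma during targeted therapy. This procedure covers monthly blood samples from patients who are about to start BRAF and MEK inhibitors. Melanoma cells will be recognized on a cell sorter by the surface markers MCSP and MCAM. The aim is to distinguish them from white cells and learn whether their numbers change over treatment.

1. Record CD45 without depleting or excluding on it. Some circulating carcinoma cells carry it, which makes melanoma worth checking.

2. Pool CD3, CD14, CD16, CD19, CD20 and CD56 to flag leukocytes. Collect live, unflagged cells bearing melanoma markers, subdivided by CD45. This may recover some otherwise discarded cells.

3. Save flagged, melanoma-marker-positive events separately, because tumor cells can carry these markers too, including CD56 in melanoma.

4. Image both groups, ideally adding copy-number profiles, to weed out leukocytes and doublets. Report tumor-like singlets above healthy-donor background as candidates.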